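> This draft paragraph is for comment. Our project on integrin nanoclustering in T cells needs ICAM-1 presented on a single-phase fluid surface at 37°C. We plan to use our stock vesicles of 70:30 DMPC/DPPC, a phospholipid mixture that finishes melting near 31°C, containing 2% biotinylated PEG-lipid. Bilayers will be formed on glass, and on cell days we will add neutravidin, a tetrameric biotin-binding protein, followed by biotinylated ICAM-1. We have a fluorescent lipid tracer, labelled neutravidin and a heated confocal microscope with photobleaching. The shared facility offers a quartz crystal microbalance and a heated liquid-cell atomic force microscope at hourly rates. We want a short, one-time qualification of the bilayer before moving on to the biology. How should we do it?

The quickest qualification would be a uniform tracer image and full photobleaching recovery at 37°C, so the question is whether an unsuitable surface could pass both. Unfused vesicles would recover poorly, and large gel patches would probably exclude the tracer, so neither would escape notice. That leaves little for the quartz microbalance to add, since it averages over a different substrate.

Gel islands tens of nanometres across could pass, because the confocal cannot resolve them and the tracer diffuses around them. Six degrees above melting seems enough to exclude them, but I take 31°C to describe free vesicles. From general knowledge of supported membranes, a solid surface can raise and broaden the transition, although glass does so less than mica. Neutravidin can also link lipid anchors, which might encourage domains in a mixture this close to freezing. Such domains could organize ICAM-1 on the very scale you want to attribute to T cells.

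Your schedule offers another route to the same artefact. If the bilayer cools to room temperature before protein is added, it will partly gel and contract, potentially opening small holes. Neutravidin could stick to the exposed glass and leave fixed ICAM-1 spots after rewarming, while the lipid recovers perfectly. Photobleaching labelled neutravidin would reveal a large immobile fraction, but could miss a few percent. The atomic force microscope therefore earns its fee, since it can detect small steps, holes and anchored clumps, even though mobile protein will blur.

I think a continuously warm bilayer will probably pass, but I would not trust optical evidence alone to establish that. Form it at about 45°C on your experimental glass, and keep it at 37°C through every wash and addition, both now and on cell days. Confirm lipid and neutravidin recovery on the finished surface, and book one heated atomic force session to image at low force before and after adding neutravidin and ICAM-1. If recovery is essentially complete and no islands or clumps stand out from the glass roughness, move on to the biology.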